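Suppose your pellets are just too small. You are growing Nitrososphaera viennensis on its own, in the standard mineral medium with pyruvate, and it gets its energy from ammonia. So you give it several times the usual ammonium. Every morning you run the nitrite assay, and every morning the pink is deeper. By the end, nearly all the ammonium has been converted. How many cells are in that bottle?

You can't tell from the color. These cells make peroxide as they work, and pyruvate gets destroyed mopping it up. More ammonia therefore takes more pyruvate, even though their carbon comes from CO2. Let it run low, and they can quit dividing while your assay gets pinker.

So add up all the ammonium, feeds included, and supply at least half that much pyruvate. Ten millimolar needs five. That's a rule of thumb, so keep counting late in the run. If counts flatten while nitrite climbs, restore the ratio and count again.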